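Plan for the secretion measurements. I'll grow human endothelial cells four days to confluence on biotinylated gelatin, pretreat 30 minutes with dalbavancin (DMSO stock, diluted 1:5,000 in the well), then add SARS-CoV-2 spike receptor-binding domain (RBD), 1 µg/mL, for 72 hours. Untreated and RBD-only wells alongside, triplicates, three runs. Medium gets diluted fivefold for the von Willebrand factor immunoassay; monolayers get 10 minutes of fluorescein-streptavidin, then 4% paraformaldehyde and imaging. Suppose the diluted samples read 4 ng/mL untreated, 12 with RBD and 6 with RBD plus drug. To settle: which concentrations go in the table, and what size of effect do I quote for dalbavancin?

I first ask what separates the drug wells from the RBD-only wells besides dalbavancin. They also receive DMSO, which has no matched control and so doesn't automatically cancel. A 1:5,000 dilution gives 0.02%, however, or roughly 3 mM. That is fivefold below the 0.1% that endothelial cultures routinely tolerate, and appreciable effects on secretion or permeability generally need more still. To explain my result, this trace would have to remove three quarters of the RBD response, which is very unlikely. Matching the DMSO across wells is easy, but its absence doesn't change my reading.

Next I compare the samples with the assay standards. The curve reports the concentration in the diluted aliquot, so the fivefold dilution cancels in ratios but must be restored for absolute concentrations. Could the medium distort those readings? All samples have the same medium and dilution, so a proportional recovery error would cancel in the percentages. Any constant background, such as von Willebrand factor from serum, would cancel when I subtract the untreated value. I see no reason to expect a matrix difference large enough to mimic a halving.

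My table should therefore show 20 ng/mL for untreated cells, 60 ng/mL for RBD and 30 ng/mL for RBD plus dalbavancin, labelled as dilution-corrected concentrations in the medium at 72 hours. RBD adds 40 ng/mL above baseline without the drug and 10 ng/mL with it. I would quote that dalbavancin reduced the RBD-induced rise in von Willebrand factor by 75%, corresponding to a 50% lower total concentration than with RBD alone, and leaving the level at 1.5 times untreated.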